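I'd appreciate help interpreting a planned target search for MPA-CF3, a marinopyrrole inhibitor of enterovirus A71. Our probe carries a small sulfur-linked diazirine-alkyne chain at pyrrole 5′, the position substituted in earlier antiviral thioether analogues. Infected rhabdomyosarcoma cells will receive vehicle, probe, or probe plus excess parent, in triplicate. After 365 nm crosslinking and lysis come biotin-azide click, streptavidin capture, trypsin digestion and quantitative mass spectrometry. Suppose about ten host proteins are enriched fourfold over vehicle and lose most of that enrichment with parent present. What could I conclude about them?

I'll first consider what each comparison buys. Enrichment over vehicle shows that capture depends on the probe, which discounts endogenous biotinylated proteins and ordinary bead binders. Loss with excess parent suggests a saturable interaction shared with MPA-CF3, which indiscriminate labelling by a greasy diazirine usually wouldn't show.

Could the linker change what the molecule binds? It is small and sits where earlier thioethers retained antiviral activity, so a wholesale change seems unlikely. I'd confirm that the probe is antiviral, but an imperfect probe would mainly miss targets, since proteins that recognise only the linker shouldn't be competed by the parent.

I also wonder whether the parent could mimic competition by absorbing the 365 nm light. Losing most of the signal would require an absorbance of roughly 0.3 to 0.6 or more. At tens of micromolar in a millimetre or two of liquid, I'd roughly estimate 0.1 or less. Shading would also reduce labelling broadly, so it poorly explains a small, selectively competed set.

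Finally, the parent could suppress infection and thereby change host protein abundance. That would require severalfold depletion of these proteins relative to cells already receiving a probably antiviral probe. This is unlikely over a typical short labelling period, although I'd check input lysates if treatment spans much of the infection.

I'd conclude that these ten or so proteins are credible candidate targets that associate specifically with MPA-CF3 in infected cells, either binding it directly or lying close to a binder in a complex. The experiment doesn't yet show which, if any, mediates the antiviral effect, and fold enrichment doesn't rank affinity. I'd prioritise those with dose-dependent competition, confirm binding with purified protein or a thermal shift assay, and test whether knockdown and rescue alter the compound's antiviral activity.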